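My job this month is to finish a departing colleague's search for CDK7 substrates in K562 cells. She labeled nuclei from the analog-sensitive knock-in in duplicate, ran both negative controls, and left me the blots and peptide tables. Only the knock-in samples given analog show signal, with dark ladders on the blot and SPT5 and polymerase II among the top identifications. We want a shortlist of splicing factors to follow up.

I would repeat this with extra CDK7-AS, after checking its binding to cyclin H, if the native kinase had labeled faintly or missed its established targets. That can happen even when inhibition works perfectly. Here, though, the ladders are dark and specific, and both SPT5 and polymerase II came through, so there is no shortage of labeling to fix. I will use her data, take the sites shared by the duplicates, discard anything found in either control, and pick out the splicing factors for validation.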